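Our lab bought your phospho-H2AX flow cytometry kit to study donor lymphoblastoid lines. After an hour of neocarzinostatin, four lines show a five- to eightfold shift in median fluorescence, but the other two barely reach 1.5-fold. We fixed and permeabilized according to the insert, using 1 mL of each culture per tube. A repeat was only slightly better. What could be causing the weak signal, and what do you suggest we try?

The likeliest cause is too many cells in those two tubes. Lymphoblastoid lines reach very different densities, so 1 mL can contain enough cells to make the antibody limiting, and overgrown cultures also respond poorly.

- Split all lines to about 300,000 cells/mL the day before. Break up clumps, treat at equal density and stain equal numbers, such as 500,000 per tube if that is within the insert's range.
- Compare the raw untreated medians, since high background also shrinks the fold change. Dying cells are a common source, so aim for over 90% viability and gate on singlets with a fixable viability dye.
- Neocarzinostatin loses activity quickly, which matters if those lines were treated last. Keep it cold and dark, and dilute immediately before use.

For a quick check, treat both weak lines and one good line, then stain each at your usual cell number and at a quarter of it. If the shift recovers with fewer cells, antibody was limiting.

If healthy, matched cultures still respond weakly, the difference may be real, for example reduced ATM signaling in those donors. Run a dose response at 15, 30 and 60 minutes, and blot for phospho-KAP1 or phospho-CHK2. A weak response to irradiation as well would support a signaling defect over a difference in drug handling.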